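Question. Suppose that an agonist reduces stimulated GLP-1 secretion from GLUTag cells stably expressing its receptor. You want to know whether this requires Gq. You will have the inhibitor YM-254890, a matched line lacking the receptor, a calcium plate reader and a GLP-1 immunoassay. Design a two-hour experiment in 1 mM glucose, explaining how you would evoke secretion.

Model answer. One might first fear that the agonist acts through some other receptor, but the matched line will reveal that. The harder issue is that the blocker will be present while a second process drives the measured output. If it acts on both, with opposite consequences, its intended effect will be understated. Thus the bicarbonate uptake blocker S0859 initially seems too weak in airway recordings, because it also triggers a brief rise in current, probably through chloride channels.

Here, Gq blockade should restore secretion if the receptor uses Gq. Should YM also weaken the stimulus, the two changes could cancel, and Gq would be wrongly rejected. Which stimuli are vulnerable has to be known from experiment. In GLUTag cells, YM suppresses the response to the customary forskolin/IBMX even at 100 nM, by an unknown mechanism, but spares the response to the phorbol ester PMA.

I would therefore use 300 nM PMA. After titrating YM against agonist-evoked calcium, starting near 100 nM, I would measure basal, PMA-only and PMA-plus-agonist secretion in both lines, with and without YM. I would confirm that the PMA response is spared and that inhibition is detectable, piloting 50 mM KCl if it is lost. Finally, I would calculate percentage inhibition against each group's own stimulus-only wells, and take a reduction under YM as support for Gq.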